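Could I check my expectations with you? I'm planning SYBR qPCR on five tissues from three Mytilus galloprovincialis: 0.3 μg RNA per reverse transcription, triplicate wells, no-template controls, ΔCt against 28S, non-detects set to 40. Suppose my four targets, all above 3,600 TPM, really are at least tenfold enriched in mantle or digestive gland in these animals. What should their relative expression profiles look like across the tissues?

The main question is whether 28S could vary enough between tissues to hide the enrichment. A tenfold difference is about 3.3 cycles at good efficiency, so erasing it would require roughly ten times more 28S signal in precisely the tissue where the target is enriched. Every reverse transcription receives 0.3 μg of total RNA, most of which is ribosomal in any tissue. Differences in RNA quality, inhibitor carryover or gonadal content of the mantle might move 28S by roughly a cycle. That could turn tenfold into fivefold or twentyfold, but would leave the peak in the same tissue.

The abundance of 28S is a smaller, practical concern, since undiluted cDNA may cross threshold early enough to disturb baseline fitting. Dilution solves this, and the reverse transcription should include random primers because mature rRNA lacks a poly(A) tail. Targets above 3,600 TPM will remain easy to detect in their enriched tissues after dilution. Setting non-detects to 40 therefore affects only the low end of each profile, although fold differences calculated from those values are not real measurements.

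Each target should show a clear peak in its expected tissue, mantle or digestive gland, in all three mussels. Its ΔCt there should be roughly three or more cycles lower than elsewhere. Plotted as 2^−ΔCt and scaled to the peak, the other tissues should sit at around a tenth or less, with any non-detects effectively at zero. Unscaled values will be well below one even at the peak, because 28S is so much more abundant. Peak heights will vary among animals, but the tissue specificity should be evident.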